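Antibody staining is meant to show where a protein sits. I've read, though, that in older Toxoplasma cysts, continuous mild detergent can remove a protein from the periphery, imitating a move inward. The general warning I take is that preparing a specimen can create the absence one then interprets.

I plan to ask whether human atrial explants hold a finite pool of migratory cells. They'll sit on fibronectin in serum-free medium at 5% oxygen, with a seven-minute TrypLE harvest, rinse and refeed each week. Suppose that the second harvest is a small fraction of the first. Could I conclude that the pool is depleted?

My enzyme, like that detergent, touches more than its target, including the layer that the cells crawl on. Since I count only cells that stay and spread, losing that layer would make me underestimate the pool. Depletion wouldn't be established.

A brief TrypLE harvest can leave serum-free dishes poorly adhesive, probably by taking off their fibronectin, while cells continue to come out. The evidence is slim, so I'll use time-lapse imaging to look for cells emerging and turning back. I'll also recoat half the dishes after each collection, rinsing first and applying 10 µg/mL fibronectin for 30 minutes. If the surface is at fault, those should yield more. I'll judge depletion only from the recoated dishes.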